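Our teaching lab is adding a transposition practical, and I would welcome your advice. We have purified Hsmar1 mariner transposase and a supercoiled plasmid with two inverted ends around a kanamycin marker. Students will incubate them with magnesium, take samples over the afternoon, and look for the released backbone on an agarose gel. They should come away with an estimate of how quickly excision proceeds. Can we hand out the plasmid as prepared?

Yes, hand it out supercoiled. Cutting a donor beforehand matters for certain copy-out/paste-in transposases, whose formation of Figure-eight junctions can be undetectable on supercoiled DNA. Hsmar1 is a cut-and-paste enzyme that makes no such intermediate, and negative supercoiling helps it pair its ends.

Have students stop each sample with EDTA and SDS, run the series beside a no-protein control, and plot backbone intensity against time. The time needed to reach half the final intensity gives a simple measure of excision speed. Rehearse once to choose suitable sampling intervals.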